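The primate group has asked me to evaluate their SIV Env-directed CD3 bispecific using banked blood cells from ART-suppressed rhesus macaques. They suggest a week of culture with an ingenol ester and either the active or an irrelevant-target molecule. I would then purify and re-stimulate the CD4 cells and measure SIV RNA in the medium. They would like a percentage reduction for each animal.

A PKC agonist can, on its own, reduce the viral RNA that cells release when stimulated again. That happens with HIV in some human donors, though the evidence is sparse. I cannot assume it carries over to macaques and this ingenol, so I will measure it in every animal. Otherwise I might read a hidden effect as failure.

Each sample needs replicate wells of vehicle (V), ingenol only (A), ingenol with irrelevant bispecific (C), and ingenol with an equal concentration of active bispecific (T). Antiretrovirals stay in, and every arm contributes equal viable CD4 numbers to a three-day re-stimulation.

A/V comes first. With T still unseen, I will set a threshold beyond replicate noise and flag animals that fall below it. Next I will check that C/A is about one and that C leaves measurable room to fall.

The group gets 100 × (1 − T/C) from medians, plus a rank test, with each animal's A/V alongside. I will summarize all animals together and by flag, explaining that flagged nulls leave killing ability unresolved.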